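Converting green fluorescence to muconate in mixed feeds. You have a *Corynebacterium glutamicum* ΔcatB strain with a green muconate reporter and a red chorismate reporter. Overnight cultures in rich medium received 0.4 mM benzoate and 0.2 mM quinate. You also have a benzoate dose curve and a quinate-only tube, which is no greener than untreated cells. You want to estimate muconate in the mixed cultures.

These readings arise through uptake, metabolism and reporter expression, which a second substrate can alter. Quinate cannot become muconate here and gives no green signal alone, yet even 0.1 mM can amplify the benzoate response, so your curve may mislead.

Grow replicates with neither compound, each alone, and both. From mean green fluorescence, calculate E = (both − quinate)/(benzoate − neither). Values reproducibly above 1 indicate enhancement. Repeat after deleting qsuB, which diverts quinate carbon to protocatechuate, expecting E near 1. Measure muconate by HPLC before reporting concentrations.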